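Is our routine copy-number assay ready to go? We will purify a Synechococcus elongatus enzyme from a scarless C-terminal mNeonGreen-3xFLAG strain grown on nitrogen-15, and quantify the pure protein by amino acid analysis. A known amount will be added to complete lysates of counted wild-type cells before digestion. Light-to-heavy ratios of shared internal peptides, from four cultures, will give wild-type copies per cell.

Seeing a fusion in a plan to measure native abundance makes me check whose abundance is being read, because cells can maintain an edited protein at a different level. This particular tag seems to leave S. elongatus with about half as much, so counts made in tagged cells are provisionally doubled.

For that error to arise, though, the cells being measured must carry the tag. Yours are wild type. The fusion only supplies a standard, whose amount you establish after purification, so its level in the source strain never enters the calculation. Run the assay as written. Multiply the light-to-heavy ratio by the molecules of standard added, divide by the cell count, and report that number.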